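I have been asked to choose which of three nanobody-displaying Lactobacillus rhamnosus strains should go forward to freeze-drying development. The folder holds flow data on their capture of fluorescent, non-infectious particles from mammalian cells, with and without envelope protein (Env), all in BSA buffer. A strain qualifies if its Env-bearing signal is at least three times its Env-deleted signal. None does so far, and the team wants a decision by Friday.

I cannot reject anything using that denominator. Env-deleted particles can be the stickier kind, probably because producer-cell glycoproteins engage bacterial lectins that BSA leaves open. A good strain could therefore fail. I will rerun p24-matched particles with 50 mM methyl-α-D-mannopyranoside during binding, expecting severalfold less background and about the same capture. Support for this is narrow, so I will keep sugar-free tubes alongside. I also need empty-vector cells, whose Env-bearing signal I will subtract from each candidate's. Only then will I recalculate the ratios and recommend a strain.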